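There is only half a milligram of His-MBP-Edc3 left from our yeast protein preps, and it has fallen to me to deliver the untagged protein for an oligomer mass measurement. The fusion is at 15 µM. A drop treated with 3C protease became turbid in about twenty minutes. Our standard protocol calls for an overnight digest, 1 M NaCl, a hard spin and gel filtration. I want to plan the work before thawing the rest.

I'll find an arginine concentration that keeps Edc3 dissolved and have it present from the start of the main digest. Edc3 condensates resist salt and glycerol, so our standard spin could pellet most of my supply. They form below 1 µM, which also rules out a severalfold dilution. Arginine does dissolve them, but it takes more after a day than after an hour, so I won't leave droplets overnight.

First, I'll keep most of the fusion intact and cleave small aliquots at my intended working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of condensation, I'll add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping the protein concentration equal. High-salt and glycerol tubes will go alongside.

Next, I'll inspect each under the microscope, save some unspun sample, spin the remainder and run a gel. The soluble fraction is the cleaved Edc3 band intensity in the supernatant divided by that in an equal unspun volume. I want the lowest dose giving nearly complete recovery. These doses are only starting points, and the support for them is imaging, so the gel decides.

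Then I'll confirm that 3C still cuts at that dose and digest the main batch in it. If it doesn't cut, I'll digest without arginine and add it within an hour of clouding. The same concentration goes into the clarification and column buffers, since removing it can bring the droplets back. I'll save every fraction until I've found the protein.

Finally, I'll measure that day, diluting immediately before mass photometry and matching residual arginine in the blank and calibrants. A clear solution doesn't prove native folding, so I'll check mass, aggregates and, if possible, binding against protein that never condensed. Comparing two residual arginine concentrations will show whether the additive is weakening the oligomer.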